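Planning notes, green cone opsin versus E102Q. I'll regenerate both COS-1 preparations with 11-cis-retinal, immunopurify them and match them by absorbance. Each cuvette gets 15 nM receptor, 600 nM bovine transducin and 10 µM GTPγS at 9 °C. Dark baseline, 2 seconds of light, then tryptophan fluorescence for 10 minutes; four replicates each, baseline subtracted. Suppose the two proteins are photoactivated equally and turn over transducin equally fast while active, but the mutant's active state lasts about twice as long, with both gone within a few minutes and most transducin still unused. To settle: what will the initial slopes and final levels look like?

Your trace accumulates activation events, because transducin loaded with GTPγS stays in its brighter state. The slope therefore reports how much receptor is active and how fast it works, while the plateau reports the total turnover before it decays. With most transducin unused and GTPγS in large excess, substrate exhaustion won't force the plateaus together.

Something else does differ between your cuvettes, which is the timing of retinal release. Release unquenches the opsin's own tryptophans, and a dark baseline cannot remove that light-triggered rise. It wouldn't cancel exactly, either: it should arrive sooner in the wild type and eventually add a similar amount to both traces, pulling the final ratio below two. To mask the doubling, though, it would have to rival or exceed the transducin signal. You have forty times more transducin than receptor, and each receptor unquenches once while activating many transducins. As a rough illustration, a receptor contribution equal to a fifth of the wild-type transducin signal would give a ratio of 1.8. Unless turnover is very poor, this is a modest correction, which you can measure by illuminating a cuvette without GTPγS.

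Receptor-independent nucleotide exchange also continues throughout the ten minutes. It is slow for transducin at 9 °C and should be shared by both samples, so extrapolating the dark slope will account for it well enough.

You should see essentially the same initial slopes, with the wild type bending over first and E102Q continuing to rise for about twice as long. Both should level off within the recording, with the mutant's rise above baseline about twice that of the wild type, perhaps slightly less because of opsin fluorescence and mild transducin depletion. Fit the slopes over the first few seconds after the light, since a longer window would include wild-type decay and make the mutant look faster.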